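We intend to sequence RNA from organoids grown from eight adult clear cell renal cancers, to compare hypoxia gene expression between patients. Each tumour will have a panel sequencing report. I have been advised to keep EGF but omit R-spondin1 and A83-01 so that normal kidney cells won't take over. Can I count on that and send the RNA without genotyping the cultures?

No, you still need to genotype them, because those omissions have not been shown to stop normal cells taking over a mixed culture. The recipe is nevertheless the right one. Clear cell tumours form organoids without either factor, and normal kidney organoids, grown on their own, do worse when either is withdrawn. You also save on reagents. EGF stays because hardly any of these tumour lines form without it.

Ask for tumour-rich pieces, freeze part of each for DNA, and use the advised medium from the day you plate. From each report, select a VHL mutation or chromosome 3p loss. Measure it in the organoids after two or three passages, alongside the frozen tissue. Similar levels show that the tumour has been retained, though they do not establish purity, as the tissue includes non-tumour cells too.

A weakening marker suggests normal overgrowth, which could masquerade as a patient with low hypoxia gene expression. Hold such cultures back and try purer starting tissue, or pick and genotype individual organoids. Send RNA from the lines whose marker persists.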